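Crystallographic refinement is meant to establish where atoms sit and how fully each site is occupied. It takes the element on trust. Label manganese as the heavier zinc, and occupancy falls to compensate, so identification needs a separate measurement, such as X-ray fluorescence. Any fit can hide a mistaken premise in its adjustable values.

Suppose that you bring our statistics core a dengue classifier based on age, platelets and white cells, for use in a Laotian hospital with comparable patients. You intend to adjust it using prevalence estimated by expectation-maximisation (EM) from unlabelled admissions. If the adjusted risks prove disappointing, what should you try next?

The premise here is that cases and non-cases each look the same across hospitals, and prevalence is the value that can compensate. Probably for this reason, EM tends to overestimate dengue prevalence, inflating risks. Confusion-matrix inversion shares the premise and can even return impossible proportions. Averaging raw predictions is typically less biased, but remains a rough guess.

We therefore advise a separate measurement, ideally from the outset. Obtain confirmed diagnoses from representative recent records, or from 100 to 400 consecutive eligible patients, giving margins of ten to five percentage points. Adjust to that prevalence and inspect calibration in held-out patients. Even the correct prevalence sometimes fails to help. In that event, refit the intercept and slope on the logit of the predictions, or retrain.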